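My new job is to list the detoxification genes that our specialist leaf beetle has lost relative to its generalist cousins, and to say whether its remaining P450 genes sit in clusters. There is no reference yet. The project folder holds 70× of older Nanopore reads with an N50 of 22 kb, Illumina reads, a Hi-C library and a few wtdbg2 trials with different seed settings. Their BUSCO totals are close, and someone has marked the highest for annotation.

A gene that failed to assemble will look like a loss, and a contig break will split a cluster, so both answers depend on the draft. The marked run may not hold everything the reads support. In wtdbg2, ordinary and homopolymer-compressed seeds can recover different genes even when their totals match, and merging can improve on both. Here is my order of work.

1. I will make sure I have one run with `-x ont -p 0 -k 17` and one with `-x ont -p 19 -k 0`. I will use `-L 15000`, lowering it if too little coverage survives.

2. I will run BUSCO identically and compare the identifiers of complete genes. This is the decisive check. Those found only in the weaker run, as a fraction of all genes searched, give the approximate limit of the gain. An alignment of the drafts will show whether either bridges the other's breaks.

3. If the weaker run offers genes or joins, I will use quickmerge, making the more complete run the query, with `-ml 10000` and `-l` near the other's N50. If it offers neither, I will skip merging.

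4. I will assess the merge, its inputs and a Flye assembly before polishing any, because consensus errors lower BUSCO scores. Merging has little testing behind it, so it must improve completeness and contiguity here without appreciable extra duplication or an implausible size.

5. The chosen draft gets three Racon rounds, three Pilon rounds and haplotig purging with cutoffs from our coverage histogram.

6. I will look for missing or doubled content using Illumina k-mers, then scaffold and correct misjoins with Hi-C.

Only then will I annotate. Some genes will not transfer in a merge, so I will search both original drafts and the reads before calling anything lost.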